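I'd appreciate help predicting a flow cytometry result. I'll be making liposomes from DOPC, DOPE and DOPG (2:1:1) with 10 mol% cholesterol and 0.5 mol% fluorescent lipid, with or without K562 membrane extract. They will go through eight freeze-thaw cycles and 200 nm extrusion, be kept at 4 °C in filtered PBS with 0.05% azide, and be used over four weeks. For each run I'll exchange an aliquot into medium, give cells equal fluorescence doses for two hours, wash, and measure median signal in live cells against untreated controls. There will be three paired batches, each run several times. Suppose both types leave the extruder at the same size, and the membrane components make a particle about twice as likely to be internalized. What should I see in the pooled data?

If your pooled result turned out to be misleading despite clean controls, I would look first at storage. Untreated cells and matched fluorescence cannot tell you whether the particles have aggregated or fused since extrusion, and larger particles could settle onto cells or deliver more dye per uptake event.

To erase or mimic a twofold effect, though, a substantial share of one formulation would have to change. About a quarter of your phospholipid is negatively charged DOPG, which keeps vesicles apart, and DOPC holds the DOPE in a stable bilayer. These lipids remain fluid at 4 °C, ordinary PBS lacks the divalent cations that promote fusion, and all the freezing happens before extrusion. Major aggregation within four weeks is therefore unlikely.

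The controls would also miss gradual loss of activity in the membrane components, which would pull later runs towards a ratio of one. Cold storage and protection from microbial growth should keep this modest, and it would show up as a trend with batch age in the data you are already collecting. Azide carried into the assay could suppress uptake, but your exchange into medium removes most of it, and any residue affects both groups.

You should see roughly twice the background-subtracted median fluorescence with the membrane-containing liposomes, consistently across the three paired batches. The raw ratio will be somewhat lower if autofluorescence is appreciable, and surface-bound particles may compress it a little. Subtract the untreated signal and calculate the ratio within each run before pooling by batch.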